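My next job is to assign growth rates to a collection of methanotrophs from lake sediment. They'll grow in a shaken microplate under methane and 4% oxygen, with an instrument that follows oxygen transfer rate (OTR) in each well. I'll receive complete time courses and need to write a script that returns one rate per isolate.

I shouldn't let the script automatically fit up to maximum OTR. In periodically sealed flasks on oxygen-poor gas, Methylococcus capsulatus stops growing exponentially hours before its trace flattens, so such fits read low. That isn't established for plates or these isolates, so I'll inspect their ln(OTR) plots for an early bend. I'll also request several well volumes, to see whether fuller wells plateau lower, as transfer limitation predicts. Sharp corners will need no trimming. Wherever there's rounding, my script will fit only the first straight rise of ln(OTR) against time.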